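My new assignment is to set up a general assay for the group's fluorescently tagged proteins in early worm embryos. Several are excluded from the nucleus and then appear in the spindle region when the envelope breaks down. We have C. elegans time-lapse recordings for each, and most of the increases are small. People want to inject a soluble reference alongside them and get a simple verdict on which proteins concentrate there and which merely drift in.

A rushed assay would label weakly enriched proteins as passive. It would use size-matched dextran, which itself becomes concentrated in the spindle region, and every score would shrink by that factor. Since different sizes pile up almost simultaneously, my first decision has to be the material.

Polyethylene glycol (PEG) is my starting choice because it does not seem to pile up. I'll pick a nonreactive, red-labeled version that intact pronuclei exclude, inject gonads and allow three hours or more. With little evidence behind the difference and no known mechanism, I must see for myself that PEG alone settles at cytoplasmic brightness and agrees with free GFP in separate embryos. Otherwise I'll try another dye or polymer.

The script will synchronize recordings on tracer entry, omit centrosomes and compute N for each channel as spindle mean over embryo mean before pronuclear growth. On the tracer plateau, the score will be E = N_protein/N_PEG. I'll print N beside it so that large corrections expose a suspect tracer. Scores above one will be labeled "enriched," with no claim about binding.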